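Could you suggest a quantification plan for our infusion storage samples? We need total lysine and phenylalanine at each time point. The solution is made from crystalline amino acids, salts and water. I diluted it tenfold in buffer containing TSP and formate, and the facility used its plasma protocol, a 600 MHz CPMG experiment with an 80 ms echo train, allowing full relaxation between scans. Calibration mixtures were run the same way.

Ordinary calibration will do this job. In plasma, these amino acids bind protein and lose CPMG signal, and their extra linewidth is used to estimate the loss. Your formulation contains no protein, so there is no binding loss to correct.

Integrate a resolved signal for each amino acid and divide by the TSP area. Plot the same ratios against concentration for your calibration mixtures, read the samples off those lines, and multiply by ten. Report those values as totals, and compare each time point with the starting solution.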